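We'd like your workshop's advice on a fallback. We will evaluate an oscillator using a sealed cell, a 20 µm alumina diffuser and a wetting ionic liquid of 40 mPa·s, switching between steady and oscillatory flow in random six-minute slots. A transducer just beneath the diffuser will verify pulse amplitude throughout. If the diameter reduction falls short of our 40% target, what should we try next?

One would ordinarily suspect pulses dying away in the tubing, but your transducer will already answer that. Consider instead that your yardstick is measured on equipment repeatedly exposed to the treatment. Any improvement that persists gets credited to the control, making the treatment seem weaker.

In this kind of cell, oscillation leaves later steady bubbles around 25–45% smaller, probably because backflow lines the pores with liquid. The effect lasts some 30 minutes, perhaps until drying, so every steady slot after the first oscillation is compromised. You could reject an oscillator that meets your target.

Before we build anything, change the order, ideally from the outset. Drain, clean and dry the cell and diffuser, and keep them isolated during tuning. Record the whole steady baseline before any pulses enter, for long enough to estimate drift across the oscillatory block. Then switch once, match mean outlet flow, let size stabilise, and assess your 40% target against that untouched baseline.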